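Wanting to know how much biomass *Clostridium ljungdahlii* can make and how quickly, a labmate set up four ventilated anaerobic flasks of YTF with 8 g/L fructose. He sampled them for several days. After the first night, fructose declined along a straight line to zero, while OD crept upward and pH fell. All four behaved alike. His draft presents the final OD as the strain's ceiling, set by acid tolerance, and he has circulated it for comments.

The straight fructose line undermines that conclusion. A multiplying population consumes sugar ever faster, so constant consumption means something else is already limiting. In YTF, the first suspect is iron. Cells deprived of it still clear the sugar, and do so alike in every flask.

He should divide one preculture between plain and iron-supplemented medium. At the usual 5 g/L fructose, 20 µM iron(II) should cut the time by about half and lift biomass by more than half. His extra sugar needs more. At about 5 µmol per gram, demand is 40 µM, of which the ingredients provide only around 5 µM. A sensible starting addition is therefore 35 µM, or 14 mg/L ammonium iron(II) sulfate hexahydrate. This extrapolates from thin evidence, so he should bracket that dose.

With frequent sampling, he can check whether consumption now speeds up until fructose is exhausted, and then remeasure OD and duration. Acid inhibition deserves its own test if a plateau survives iron and other nutrient additions.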